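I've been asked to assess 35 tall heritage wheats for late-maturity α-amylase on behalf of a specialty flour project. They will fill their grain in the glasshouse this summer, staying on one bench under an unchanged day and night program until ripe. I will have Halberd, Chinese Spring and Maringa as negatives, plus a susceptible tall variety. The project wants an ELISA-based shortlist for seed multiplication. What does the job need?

Summer and those three names make me pause. They can express the enzyme when cool-shocked in summer, which pushes up any cutoff built on them. That's known from one site's glasshouse screens, with differing results from lab to lab. For a shocked run I'd therefore compare treated and untreated controls, and have Hartog and Janz ready to try as replacements.

But my plants stay on one program until they're ripe. There is no shock for the standards to respond to. Nor do I need to add one, because all my entries are tall, and susceptible tall wheats make the enzyme on their own. This is how tall wheats were traditionally classified, and it's the setting in which these standards are good negatives.

That leaves me with the ordinary routine.

First, I'll sow replicate pots of the entries and all four controls, randomizing their positions so that no variety gets one end of the bench to itself.

Second, I'll record flowering dates, water evenly and keep the ripening heads dry. Each variety gets harvested at its own maturity.

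Third, I'll examine the grain before milling and leave out anything sprouted, since its amylase would confuse the result.

Fourth, I'll run the ELISA with blanks and controls on each plate. I expect the three negatives to be low and the susceptible variety to be high. Should a negative read high, I'll look at hidden sprouting, other stress and assay background before going further.

Fifth, I'll calculate our usual cutoff from Halberd, Chinese Spring and Maringa, and compare each entry's replicates with it.

I don't need split treatments or extra semi-dwarf controls for any of this. I'll sow as planned and shortlist the varieties that come in under the standard cutoff.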